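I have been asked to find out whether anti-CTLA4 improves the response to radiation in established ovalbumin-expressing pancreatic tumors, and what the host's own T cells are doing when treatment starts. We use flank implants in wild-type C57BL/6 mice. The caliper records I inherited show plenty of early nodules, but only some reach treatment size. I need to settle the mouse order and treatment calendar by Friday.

My first instinct is to inject more cells, but early CD8 responses could still reject them. Instead, I'll give 200 µg of depleting anti-CD8 intraperitoneally, once, at inoculation, which can let every graft establish. Around week three, CD8 cells should be back, plentiful in tumors and displaying exhaustion markers. I'll confirm blood recovery before treating.

However, interrupting the implantation response can prevent later cures by radiation plus anti-CTLA4, and starting three weeks after depletion is untested. I'll therefore include identically treated undepleted mice, comparing responses and CD103 staining on tumor-specific CD8 cells.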